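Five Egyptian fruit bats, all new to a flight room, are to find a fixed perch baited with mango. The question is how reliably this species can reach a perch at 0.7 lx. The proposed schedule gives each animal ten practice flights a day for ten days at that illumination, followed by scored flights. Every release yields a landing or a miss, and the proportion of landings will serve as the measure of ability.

A low proportion would be read as an inability to reach perches in dim light, when the bats might simply never have learned the location.

Ignoring lucky finds, a landing requires both knowing the place and flying there:

P(landing) ≈ P(location learned) × P(landing | location learned).

The question concerns the second factor, which is roughly 0.8 in near darkness. Practice lighting affects the first, which can stay near zero in bats started dim, probably because they learn layouts by sight. The product is then small however capable the animals are.

It follows that you must raise the first factor before measuring the second. Let the bats discover the perch at about 28 lx, then train from varied release points until each achieves 80% success on two consecutive days. Because the knowledge concerns a place, keep the layout fixed. Dim to 0.7 lx, retrain to that criterion, and only then score flights, including landings after circling.

Support for this account is thin, so check that each bat's performance recovers after dimming. The result describes reaching a familiar perch.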